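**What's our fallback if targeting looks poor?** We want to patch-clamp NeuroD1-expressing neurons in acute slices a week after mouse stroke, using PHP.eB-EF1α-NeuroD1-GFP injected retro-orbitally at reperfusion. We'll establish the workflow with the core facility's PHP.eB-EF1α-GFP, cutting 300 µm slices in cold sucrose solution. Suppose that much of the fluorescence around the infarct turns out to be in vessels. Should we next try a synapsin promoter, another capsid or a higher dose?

**Best answer:** All three options would repair your real construct on the evidence of its placeholder. A placeholder shares the delivery machinery but omits whatever the payload does to cells. If that activity affects where expression shows up, the fault you are trying to fix may belong to the placeholder alone.

That is what I'd expect here. After stroke, intravenous GFP-only vector labels infarct vessels for weeks, and endothelium accounts for roughly half of the green cells at day 7. Put NeuroD1 in the same vector and that share is nearer 1%, with neurons predominating. The explanation isn't known, and the evidence is narrow, but it covers your design. You could spend months recloning to cure something your recording vector doesn't show.

The next thing to try is NeuroD1-GFP itself, unchanged, because capsid and promoter alone don't determine the labeled cell types. Give it to stroke mice at your intended dose, route and time, with a GFP-only stroke group beside it. Healthy animals won't substitute. Fix brains around days 3 and 7, and stain for GFP, NeuroD1, NeuN, CD31 and GFAP. Count core and peri-infarct tissue separately, recording densities as well as percentages. Redesign only if that map shows too few labeled neurons where you intend to patch.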